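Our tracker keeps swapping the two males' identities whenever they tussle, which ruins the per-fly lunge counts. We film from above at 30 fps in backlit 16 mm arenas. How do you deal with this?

I'd keep the automatic tracking and correct identities by hand after each tussle. Two overlapping silhouettes give a tracker very little to work with, so tuning rarely eliminates swaps. Flag frames where the flies merge or their positions or headings jump, then review about a second on either side. Caltech FlyTracker has an identity correction tool for this. Make the corrections before running your lunge classifier, since one swap misassigns everything after it.

For new recordings, give yourself a visible difference. Paint dots disappear under backlighting alone, so clip a small piece from one male's wing tip, or add some top lighting and paint the thorax. Allow at least 24 hours, preferably 48, after CO2, and balance marking across groups in case it affects fighting.

If the flies are blurred where swaps happen, shorten the exposure to 1 or 2 ms. If they're sharp but jump far between frames, try 60 fps or more, and revalidate any classifier trained at 30 fps.

With too many videos to correct, try idtracker.ai, which learns each fly's appearance and reassigns identities after contact. Check it against a few hand-scored fights first. And if both males have the same genotype and treatment, and you aren't studying dominance, just report lunges per pair, which swaps don't affect.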